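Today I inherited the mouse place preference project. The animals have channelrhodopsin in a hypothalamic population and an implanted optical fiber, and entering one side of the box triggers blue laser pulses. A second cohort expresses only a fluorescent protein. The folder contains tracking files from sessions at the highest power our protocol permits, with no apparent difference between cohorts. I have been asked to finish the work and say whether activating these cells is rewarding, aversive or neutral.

The usual move would be to add mice at that power and call the cells neutral, but this assumes that more light always gives more effect. A preference at low power could disappear or become avoidance higher up. I cannot see that from these files, however precise they are.

I mainly need a range of powers, with fluorescent-protein mice tested at each. I will start with 1, 5, 20 and 100 percent of our permitted maximum, in counterbalanced order. I will measure output at the fiber tip, estimate irradiance, and hold pulse width, frequency and session length constant.

For each power, I will compute the difference between cohorts in mean time on the stimulated side, with multiplicity-adjusted intervals. I will test the cohort-by-power interaction, accounting for repeated sessions per mouse. I must also inspect speed, since a mouse that stops moving can appear to prefer that side.

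Anything promising gets repeated in new animals, ideally with recordings. I know of this problem from sparse evidence in flies, so I will not presume that low power wins. My report will show the whole curve.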